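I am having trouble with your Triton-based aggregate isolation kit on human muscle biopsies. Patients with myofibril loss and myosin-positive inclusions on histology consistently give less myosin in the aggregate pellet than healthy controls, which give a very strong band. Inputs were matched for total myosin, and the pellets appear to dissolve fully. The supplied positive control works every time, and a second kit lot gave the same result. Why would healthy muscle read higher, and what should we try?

The strong band in healthy muscle is most likely normal myofibrillar myosin. Thick filaments stay assembled in Triton at ordinary salt concentrations and pellet alongside aggregates. Patients with myofibril loss probably have less of their myosin in filaments, so they can read lower despite matched inputs and real inclusions. The positive control shows that aggregates are recovered, but not that normal filaments are removed.

Try adding a high-salt extraction on one control and one patient sample, with the positive control alongside. Resuspend the Triton pellet in at least ten volumes of 0.6 M KCl, 20 mM Tris pH 7.5, 5 mM MgCl2, 5 mM fresh ATP and 1 mM DTT, with protease inhibitors. Salt disassembles the filaments, while ATP releases myosin from actin. Rotate for 30 minutes at 4°C, spin at the usual speed and repeat. Rinse with potassium-free buffer before dissolving the pellet, because potassium precipitates SDS.

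Blot every fraction for myosin and actin, loading equal proportions of the starting material. Control myosin should move largely into the salt washes, leaving any resistant patient aggregates in the pellet. If either band remains strong in the healthy pellet, homogenise more thoroughly, ideally starting from cryosections, and extract again, trying two 0.5% sarkosyl washes after the rinse if needed. Compare groups only once normal myofibrils clear while a known aggregate survives, easing the washes if it disappears.

If both muscle pellets empty, the inclusions may be soluble in the washes too, or lost earlier, so check the Triton supernatant and any clearing-spin debris. In that case, quantifying inclusions on stained sections is the better measure, with laser microdissection and mass spectrometry if you need their composition.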